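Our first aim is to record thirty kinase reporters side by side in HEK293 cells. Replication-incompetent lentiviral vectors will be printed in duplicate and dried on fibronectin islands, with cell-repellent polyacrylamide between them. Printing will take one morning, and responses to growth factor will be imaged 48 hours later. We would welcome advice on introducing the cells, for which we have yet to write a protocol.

The unwritten step is where liquid first meets a layer that has merely been dried in place. Such layers can look secure and still shift under washing, leaving a misleading record. Sections of stiff aerogel implant survive cutting, yet readily detach from common slides during staining, possibly through poor contact, so the implant seems to have been resorbed.

Your equivalent would be the customary washes to clear loose vector and unattached cells. These may move vector, or cells carrying it, between islands. An unresponsive reporter could then acquire its neighbour's response, implicating the wrong kinase.

The evidence is qualitative, but on this surface either wash can increase cross-contamination, and vector that is left alone stays mostly where you print it. I would specify no rinsing at either stage. Hold the dishes on ice and, that afternoon, gently add cells in complete medium at roughly 40% confluence. Allow 30 undisturbed minutes at room temperature, then carry them smoothly to the incubator in that same medium. Reserve some vector-free islands, and report the fraction of their cells that fluoresce as your estimate of contamination.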